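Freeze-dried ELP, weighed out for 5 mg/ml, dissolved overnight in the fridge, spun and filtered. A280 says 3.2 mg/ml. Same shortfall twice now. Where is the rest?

Most likely, much of the missing 1.8 mg/ml was never protein. Freeze-dried ELP commonly holds around 5 to 10% water, plus any salt that survived dialysis. Each millilitre of PBS dries to nearly 10 mg of solids, so a little carryover could explain a repeatable shortfall. If you dried it from buffer or dialysed only briefly after a salt precipitation, start there.

The next suspect is the A280 conversion. ELPs often have just one tryptophan or a few tyrosines, so the default setting of one absorbance unit per mg/ml can be badly wrong. Use the extinction coefficient and molecular weight calculated for your exact construct, and blank with the same buffer. If it has neither residue, use A205 in a low-absorbing buffer instead.

You could also be losing real protein in the spin or filter. If the solution warms past its transition, ELP forms a clear, easily missed film in the tube or stays on the membrane. Keep the rotor, syringe and filter cold, use a small low-binding PVDF or PES filter, and dissolve in water if the transition is near room temperature. A very hydrophobic ELP can start aggregating even at 4°C while still looking clear. Most stays in the supernatant, but longer spins can pellet more, so for such a construct try a 2 minute spin and compare the readings.

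To tell these apart, dissolve a fresh portion and read it before spinning, after spinning and after filtering, checking that absorbance at 320 to 340 nm is near zero. A drop identifies the step responsible. If all three give about 3.2 mg/ml and the coefficient is right, suspect the powder. Dissolve some in pure water and check its conductivity, where 1 mg/ml NaCl gives about 2 mS/cm.

If it is salty, dialyse cold against water with three or four changes and dry it again. Let the vial reach room temperature before opening, and weigh at least 5 to 10 mg to limit balance error. Amino acid analysis will settle any remaining doubt, since Bradford is unreliable for ELPs. Meanwhile, make this batch at about 8 mg of powder per ml and dilute to 5 mg/ml by A280.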